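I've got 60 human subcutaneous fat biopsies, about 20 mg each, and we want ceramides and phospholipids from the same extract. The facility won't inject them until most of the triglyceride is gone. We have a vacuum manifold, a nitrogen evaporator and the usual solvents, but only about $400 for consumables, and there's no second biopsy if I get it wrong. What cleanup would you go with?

I would use 500 mg silica cartridges, collecting ceramides and phospholipids together. They can handle the roughly 15 mg of fat per biopsy, and 100 generic cartridges should fit your budget, though ask the facility about sharing internal standards.

- Add standards for each class, Folch extract, and store half at −80 °C as insurance.
- Dry the other half under nitrogen and dissolve it in 200 µL chloroform.
- Condition the cartridge with 4 mL methanol, 4 mL chloroform and 6 mL hexane, then load.
- Remove triglyceride with 8 mL hexane/ethyl acetate (9:1). Avoid chloroform washes, which can carry off ceramides.
- Elute with 4 mL chloroform/methanol (2:1), 4 mL methanol and 3 mL chloroform/methanol/water (3:5:2). The water helps release PC and sphingomyelin.
- Pool the eluates, dry at 35 °C or below, and reconstitute in the facility's solvent.

Rehearse on spiked pork fat with a blank, and have the facility confirm triglyceride removal and recovery, ideally above 70%. Collect in glass and keep every wash until the data are back. If ceramides appear in the wash, drop to 5% ethyl acetate.

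If cartridges prove too expensive, partition between pre-equilibrated hexane and 87% ethanol, pooling several lower-phase extractions. That costs almost nothing, but leaves more triglyceride and needs a careful check of ceramide recovery at all chain lengths. If you substitute methanol, start with only 2% water, since wetter methanol drives more ceramide into the hexane. Tissue this fatty may partition differently, so try it on the pork fat first.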